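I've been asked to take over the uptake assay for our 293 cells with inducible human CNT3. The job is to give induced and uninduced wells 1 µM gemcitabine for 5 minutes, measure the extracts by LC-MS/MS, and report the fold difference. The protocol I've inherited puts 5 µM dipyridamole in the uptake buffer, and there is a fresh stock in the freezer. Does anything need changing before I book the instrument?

A fold difference depends as much on the control as on the induced wells, and a background inhibitor can move both. I remember that with unlabelled uridine in these cells, 5 µM dipyridamole lifts the control proportionally more and halves the ratio. For that assay I'd use 50 nM nitrobenzylthioinosine (NBMPR).

My substrate, though, is gemcitabine, at 1 µM for 5 minutes. Under those conditions dipyridamole doesn't raise the control signal, and it improves the ratio. I'll keep the inherited buffer, divide induced by uninduced as usual, and book the run.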